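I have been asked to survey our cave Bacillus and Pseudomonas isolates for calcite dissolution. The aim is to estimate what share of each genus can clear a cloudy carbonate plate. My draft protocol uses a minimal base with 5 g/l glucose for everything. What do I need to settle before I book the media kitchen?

I should question that glucose. In many cave Streptomyces it suppresses clearing on minimal agar, enough to hide most dissolvers, yet it helps some on dilute nutrient agar. I don't know which way my genera will respond, so I need to check before trusting a percentage from glucose plates.

My starting medium will be minimal agar with 2 g/l CaCO₃ and no sugar added. I'll take six isolates of each genus and spot them in duplicate on that and on the same agar with 5 g/l glucose, leaving some plates uninoculated. I'll make the final reading after 4 weeks at 28°C, with earlier looks in case colonies spread.

Growth gets its own column, because an isolate that never grew tells me little about dissolution. If nothing clears on either medium, I'll look at growth and the nitrogen source before writing down negatives.

Any isolate that clears only with glucose earns that plate a place in the survey. If the sugar-free plate catches every dissolver, I'll use it alone. For now, I'm ordering a small batch of each.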